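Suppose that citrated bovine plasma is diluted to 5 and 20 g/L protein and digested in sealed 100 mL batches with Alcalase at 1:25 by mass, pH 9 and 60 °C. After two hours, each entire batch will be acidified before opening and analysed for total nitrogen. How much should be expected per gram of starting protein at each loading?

A crude liquid is entering an enzyme reaction, where accompanying substances can reduce conversion. That will happen here: plasma's small solutes lower measured hydrolysis by about a third at 5 g/L and by more at 20 g/L. A study of attainable cleavage would require dialysis and a fresh protein measurement.

To distort an answer, however, the suppression must affect the quantity being measured. Total nitrogen is the same whether peptide bonds are cut or intact, and nothing is discarded from these batches.

Both loadings should therefore give the same result, roughly 0.16 g per gram of protein, plus small contributions from the enzyme and plasma's nonprotein nitrogen. Dilute the untreated plasma with water, digest it as planned, and analyse the whole batches without dialysis.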